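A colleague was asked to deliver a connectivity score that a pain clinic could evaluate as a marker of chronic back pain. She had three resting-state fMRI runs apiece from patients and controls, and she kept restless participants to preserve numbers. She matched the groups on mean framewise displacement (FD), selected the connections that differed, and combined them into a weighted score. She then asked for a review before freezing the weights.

The matching used only the mean of each FD trace. Someone who lies still and occasionally shifts in discomfort can match someone who jitters constantly, so the score could partly measure movement style.

Before freezing it, she should extract twelve FD features per run. Seven describe the distribution: mean, median, standard deviation, skewness, log maximum, gamma shape and gamma log scale. Two use maximal overlap wavelet variances: the share at 0.01–0.08 Hz, and log(variance above 0.08 Hz / variance at 0.005–0.01 Hz). Three are the Hurst estimates from MATLAB's wfbmesti.

She should average these within participants, standardize them, and run principal component analysis, confirming that loadings agree across split halves. Starting with five components, she should regress them from connectivity and add more until permutation-tested partial least squares no longer predicts the residuals from the features. She can then compare the groups on components and features, reselect connections with the components as covariates, and report both versions.

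A weakened score may have lost artifact or real pain-related signal. One that holds up could still reflect breathing or global signal differences.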